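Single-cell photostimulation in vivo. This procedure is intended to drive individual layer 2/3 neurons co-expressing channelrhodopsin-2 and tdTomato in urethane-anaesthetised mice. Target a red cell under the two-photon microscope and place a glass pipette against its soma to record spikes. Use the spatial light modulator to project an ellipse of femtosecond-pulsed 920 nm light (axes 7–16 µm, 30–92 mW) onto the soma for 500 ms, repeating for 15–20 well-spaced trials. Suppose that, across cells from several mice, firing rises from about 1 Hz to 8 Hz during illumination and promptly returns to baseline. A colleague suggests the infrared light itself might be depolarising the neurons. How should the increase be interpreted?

We have two routes from light to spikes to compare. Femtosecond pulses at 920 nm excite channelrhodopsin-2 well by two-photon absorption, and a soma-sized ellipse recruits many channels at once. A modest sustained current that adds three or four spikes in half a second, then stops when the channels close, is just what we would expect.

Our colleague's route would most plausibly be heating. Water absorbs weakly at 920 nm, and with tens of milliwatts for 500 ms we would roughly estimate a local rise of a few tenths of a degree to a degree or two, dissipating between trials. Direct infrared stimulation normally relies on much faster temperature jumps, at wavelengths that water absorbs far more strongly. Mild warming can nudge firing in either direction, but we would need it to produce a consistent eightfold increase in sparsely firing cells. It is very unlikely to be large enough.

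We can also ask about nonlinear membrane damage, since tightly focused femtosecond pulses can depolarise or perforate cells. Here, though, the power is spread over roughly 40 to 200 square micrometres, so the intensity is far below that of the same beam in a diffraction-limited spot. Injury would also tend to leave lingering firing, a drifting baseline or fading responses over 15 to 20 trials. We instead see a prompt return to baseline in cells from several mice.

We should therefore interpret the increase as two-photon activation of channelrhodopsin-2 driving the recorded neurons, with at most a minor contribution from the light alone. Applying the same protocol to cells without the opsin would document this directly for our colleague, and we would expect their firing to stay near baseline.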